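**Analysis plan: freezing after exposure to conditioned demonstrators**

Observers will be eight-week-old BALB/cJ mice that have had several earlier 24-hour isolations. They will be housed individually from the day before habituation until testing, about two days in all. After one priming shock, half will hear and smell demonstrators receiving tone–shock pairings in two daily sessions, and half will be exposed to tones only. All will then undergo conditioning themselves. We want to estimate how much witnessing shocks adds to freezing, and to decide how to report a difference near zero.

Two days of solitary housing is a concern in young C57BL/6J observers with a history of day-long isolations. It lowers their freezing, mainly during direct conditioning, and can make them look like weak learners. Our observers are BALB/cJ. This strain shows little socially acquired freezing to begin with, and two days of isolation does not change its freezing. The planned housing therefore calls for no adjustment or additional arm.

We will calculate each mouse's percentage of time freezing during the initial tone-only presentations and, separately, during trials after direct shocks begin. The first measure will be primary because it is the cleaner index of socially acquired fear. For each measure, we will subtract the control mean from the mean of the shock witnesses and give a confidence interval, accounting for cage of origin. Scorers will be blind to exposure.

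If the difference is near zero with a narrow interval, we will report that these BALB/cJ observers acquired little freezing socially under this protocol. Housing and analysis will proceed as planned.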